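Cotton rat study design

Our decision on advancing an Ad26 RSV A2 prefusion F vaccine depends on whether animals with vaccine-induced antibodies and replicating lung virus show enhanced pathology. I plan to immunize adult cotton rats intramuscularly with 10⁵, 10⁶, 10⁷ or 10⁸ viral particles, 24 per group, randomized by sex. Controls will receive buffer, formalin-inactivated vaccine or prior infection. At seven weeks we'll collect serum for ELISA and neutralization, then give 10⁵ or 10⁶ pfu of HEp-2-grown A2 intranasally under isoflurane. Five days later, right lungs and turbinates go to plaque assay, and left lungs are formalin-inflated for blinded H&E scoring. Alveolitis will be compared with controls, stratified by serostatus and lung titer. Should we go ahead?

Low alveolitis could mean that the vaccine does not enhance disease, or that too little virus replicated to provoke it. Your decision rests on animals with both antibodies and lung infection, so I first ask whether this design will produce them.

The thousandfold dose range is meant to, but the challenge matches the vaccine strain, prefusion F is a potent immunogen, and cotton rat lungs are much easier to protect than their noses. Animals that seroconvert may have no recoverable lung virus, while those with infected lungs may be mostly nonresponders at the lowest doses. The higher inoculum may not overcome that. Every vaccine group could then look reassuring, and the formalin-inactivated control could work perfectly, with almost no animals testing your question. Stratification cannot fill an empty category, and turbinate virus cannot substitute for lung infection.

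The plaque assay could shrink that category further. Antibody released during homogenization can neutralize virus in the tube, so some infected seropositive lungs might read as negative. Genomic RNA alone would not resolve this, because leftover inoculum contributes to it.

I also considered HEp-2 and serum proteins in the challenge stock, which can inflame lungs primed by similar contaminants in formalin-inactivated vaccine. That could exaggerate the positive control, but it matters less for a purified adenoviral vector, and buffer and prior-infection animals provide other benchmarks. Day five is a reasonable compromise for virus and pathology.

I would hold the full study, because I see a substantial, though uncertain, risk of falsely reassuring results. First, run a small low-dose pilot comparing A2 with an RSV B challenge, which is more likely to break through, and proceed with conditions that yield enough seropositive animals with infected lungs. Second, reserve right-lung tissue for viral mRNA measurement to catch infection hidden from the plaque assay.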